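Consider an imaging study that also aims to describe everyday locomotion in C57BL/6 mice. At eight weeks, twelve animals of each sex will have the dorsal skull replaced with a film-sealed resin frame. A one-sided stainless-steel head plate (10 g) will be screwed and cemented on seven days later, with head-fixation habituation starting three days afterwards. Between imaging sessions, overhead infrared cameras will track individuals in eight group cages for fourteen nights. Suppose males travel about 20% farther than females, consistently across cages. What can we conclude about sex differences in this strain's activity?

I'll follow the distance from its source: a mouse's inclination to move becomes muscular effort, then displacement, then a camera track. At the effort step, it meets a 10 g plate. Eight-week-old females weigh roughly 19 g and males roughly 25 g, so they carry about 50% and 40% of their body weight on their heads, off-centre. Because the plate is cemented on, it stays there every night.

Effort that would have become travel now goes into supporting or dragging the head, and some trips never start. Feeding, drinking and grooming probably suffer too. The females' relative load is about 30% greater, easily enough to create or reverse a 20% difference. Agreement across cages doesn't reassure me, because every cage shares that bias.

At the camera, huddling and identity swaps could lose or add distance, but even perfect tracking would only measure impaired movement.

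I can conclude only that males travelled farther under this burden, which says nothing reliable about the strain's normal sex difference. I wouldn't proceed with this plate, on welfare grounds as well. I'd check the stated mass, substitute a balanced plate of roughly 1 g or less, and track both sexes before surgery and alongside unoperated controls.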